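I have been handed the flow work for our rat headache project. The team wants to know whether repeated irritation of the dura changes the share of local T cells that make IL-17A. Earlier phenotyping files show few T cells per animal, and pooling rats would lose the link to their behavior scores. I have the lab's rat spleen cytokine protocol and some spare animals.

My first instinct is to make a suspension and then activate it, but in mouse dura that reportedly costs much more viability than activating the whole membrane and digesting later. I cannot spare cells, and uneven death could shift my percentages. The evidence is only an unquantified mouse observation, so I must check that it carries over to rats.

I'll start by putting undigested dura into RPMI with 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A for 4 hours at 37°C in 5% CO₂. The enzymes come second: I'll use 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes at 37°C. Then I'll filter, wash, stain for viability and surface markers, fix, permeabilize and stain IL-17A. These mouse amounts may need adjusting.

Matched duras from the spare rats will go through the opposite order with the same reagents. I'll choose by viability, total live CD4+ cells and signal above whole tissue given just brefeldin A, then use one order throughout.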